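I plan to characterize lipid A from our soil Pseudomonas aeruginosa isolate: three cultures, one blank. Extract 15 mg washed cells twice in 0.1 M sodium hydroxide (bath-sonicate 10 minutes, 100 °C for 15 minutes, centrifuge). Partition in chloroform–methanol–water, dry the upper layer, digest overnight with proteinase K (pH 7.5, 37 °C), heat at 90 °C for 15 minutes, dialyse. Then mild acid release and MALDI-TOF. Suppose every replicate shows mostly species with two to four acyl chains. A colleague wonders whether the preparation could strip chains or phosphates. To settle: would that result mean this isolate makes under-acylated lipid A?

Your colleague's concern turns on how the chains are attached. P. aeruginosa lipid A usually carries five or six, sometimes seven. Only the two 3-hydroxylaurates are amide-linked. The 3-hydroxydecanoates and the secondary chains are attached through esters, which sodium hydroxide saponifies as it extracts the cells.

Dilute alkali is a standard way to O-deacylate LPS, even at much lower temperatures than yours. Two rounds in 0.1 M hydroxide at 100 °C should remove a large share of those esters, and 15 mg of cells is unlikely to neutralize enough base to protect them at ordinary extraction volumes. The amides largely survive, leaving a diacyl core plus tri- and tetra-acyl species where cleavage is incomplete. That is exactly your supposed result. Every replicate would suffer the same damage, and the blank contains no lipid A to reveal it.

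The other steps matter much less. Sonication, partitioning, proteinase K, brief heating near neutrality and dialysis should remove few chains. Mild acid release can remove some of the 1-phosphate and a little acyl material, and MALDI can add fragmentation, but under normal conditions neither would make two to four chains dominant. Phosphate loss is also distinguishable by its 80 Da shift, compared with about 170 for hydroxydecanoate, 182 for laurate and 198 for hydroxylaurate.

So no, that result would not show that your isolate makes under-acylated lipid A. The likeliest explanation is O-deacylation during extraction, which would also conceal any real difference. Replace the hydroxide with hot phenol–water extraction, or release lipid A directly from cells by mild acid hydrolysis, and process PAO1 alongside. In negative mode, expect its bisphosphorylated penta-acyl species near m/z 1446, with some hexa-acyl near 1616. Under-acylation becomes credible only if your isolate still shows fewer chains while PAO1 stays intact.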